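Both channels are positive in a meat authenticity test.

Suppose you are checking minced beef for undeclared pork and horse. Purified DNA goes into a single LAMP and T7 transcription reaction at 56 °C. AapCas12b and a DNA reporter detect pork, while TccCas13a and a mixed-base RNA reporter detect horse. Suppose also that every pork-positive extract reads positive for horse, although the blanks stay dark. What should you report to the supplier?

This pattern can arise from real mixtures, from contamination, from cross-activation of Cas13a, or from AapCas12b itself. Once activated, that enzyme cuts mixed-base RNA as well as DNA, so pork alone can light both channels. Blanks miss this because they contain nothing to activate it, and fresh reagents do not cure it. The pair interferes in some laboratories and runs cleanly in others, so test your own mixture.

1. Run the complete reaction with pork target alone and horse target alone, each at 1 ng/µL, and with no target. Read both channels. If each target lights only its own, keep the design and investigate the extracts.
2. If pork lights the horse channel, repeat without Cas13a. Loss of the signal directs you to contamination or Cas13a cross-activation. Its survival implicates Cas12b.
3. If Cas12b is responsible, give it a poly(T) reporter and detect horse with HheCas13a and poly(U), which AapCas12b spares.
4. HheCas13a does not always yield a readable one-pot signal. Screen primers and guides, confirm horse detection, and redo step 1.
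5. For an optional internal control, one arrangement uses TccCas13a and the mixed-base reporter. Read it only in pork-negative samples, and let a pork signal itself establish validity. TccCas13a also cuts poly(U), so keep that reporter low.
6. For three channels, start with 80 nM of each enzyme–guide complex, 4 µM poly(T), 1 µM poly(U) and 2 µM mixed-base reporter. Incubate at 56 °C for one hour with synthetic DNA or two hours with 10 ng of cellular DNA.
7. Recheck after changing buffer, temperature or Cas12 enzyme. Validate crude meat lysates, and traces of horse amid abundant pork, before trusting either.

If the signal survives step 2, you can safely write, "Pork DNA produced a horse-channel signal without Cas13a, so the horse result is inconclusive." Declaring the mince free of horse, or this enzyme pair unusable everywhere, would go too far. Withhold the horse result until you have retested with a mixture that passes step 1.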